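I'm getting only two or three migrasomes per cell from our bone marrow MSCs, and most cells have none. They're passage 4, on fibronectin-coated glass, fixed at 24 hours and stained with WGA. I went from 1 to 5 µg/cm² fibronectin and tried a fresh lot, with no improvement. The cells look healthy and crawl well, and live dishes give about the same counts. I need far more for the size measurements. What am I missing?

My best bet is the fibronectin itself, on which most marrow MSCs normally carry no migrasomes. Your checks already argue against coating amount and fixation loss. Try poly-L-lysine at 5 µg/cm² (0.2 mL of 50 µg/mL covers 2 cm²). These cells also make migrasomes without crawling, as their edges retract, and yield more on poly-L-lysine, probably because fibres anchor more firmly. Run fibronectin alongside to check the gain and whether sizes differ, imaging each cell's whole perimeter.

Next is density, since neighbours clear each other's trails. Try 500, 1,000 and 2,000 cells/cm². Migrasomes take hours to grow, then detach, rupture or get taken up, so fix at 8, 16 and 24 hours, avoiding medium changes beforehand.

Include a second donor and, if available, L929 cells as a positive control. An overnight time-lapse will help separate the causes. Trails being overrun point to density, vesicles appearing and vanishing point to timing, and long fibres that stay bare on both coatings suggest low producers.

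In that case, collect more cells. If a quarter carry two or three each, 500 cells give about 300 migrasomes. Tile at low magnification, then image every positive cell at 63x, recording detached migrasomes separately. Summarise sizes per cell and donor, and keep WGA exposure brief and constant, since it can itself promote migrasome formation.

Lentiviral TSPAN4-GFP is the fallback for raising numbers, but it can alter size, so avoid it if you need native dimensions.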